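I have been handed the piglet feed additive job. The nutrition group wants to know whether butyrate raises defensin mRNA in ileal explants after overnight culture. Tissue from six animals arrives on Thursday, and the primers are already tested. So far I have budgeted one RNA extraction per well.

I need to double that. Villi that slough off overnight could hold the entire response, leaving the explant looking inert. I'll pellet the medium plus rinses, starting at 500 × g for five minutes at 4 °C, and lyse pellet and explant separately, comparing each with its own control. Within each piglet, I'll match pieces for Peyer's patch tissue, since their villi may respond more. I'm extrapolating from sparse mouse evidence, so I'll first put a trial pellet under the microscope to see whether it contains villi.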